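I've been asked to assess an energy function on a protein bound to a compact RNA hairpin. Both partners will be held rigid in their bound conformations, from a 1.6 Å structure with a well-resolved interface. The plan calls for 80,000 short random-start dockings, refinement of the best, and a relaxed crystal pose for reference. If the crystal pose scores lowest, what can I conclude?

I'd ordinarily question the reference coordinates, but a well-resolved interface at 1.6 Å is good enough.

What bothers me is that only one candidate is told where to start. Local searches seldom enter narrow wells from far away, so such a contest measures ease of discovery along with depth.

The crystal pose has that advantage here, and an unvisited site on the protein could hold the hairpin at lower energy. I'd then approve a faulty function. Random-start protein–protein docking can miss deeper funnels even with about 100,000 decoys. For RNA I can only suspect the same, so I could conclude just that the native beat the poses sampled.

To test it, I'll generate competitors by replica exchange before refining. I'll pilot three temperatures for this system, from mostly bound to mostly unbound, aiming for about 25% swap acceptance. Four independent runs should show repeated binding and unbinding and visit the same sites. After identical refinement, a clearly deeper wrong basin means failure, while a converged search with the native clearly lowest earns a provisional pass.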